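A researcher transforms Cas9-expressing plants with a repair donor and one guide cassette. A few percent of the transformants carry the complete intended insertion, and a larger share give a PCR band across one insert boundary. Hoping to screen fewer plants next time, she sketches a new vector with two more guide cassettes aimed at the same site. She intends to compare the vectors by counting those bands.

Question 1. Which vector should she favor?

Answer. She should keep the original. Once one guide works efficiently, further cassettes, identical or different, may cut no better and can reduce precise insertions severalfold. They are mainly worth trying where targeting is poor.

Question 2. Would her bands reveal a loss?

Answer. Probably not, because imperfect insertions also give junction bands.

Question 3. How can she check?

Answer. Evidence is thin and differs between labs, so she should run both vectors together before switching, counting only correct full-length alleles amplified from outside both homology arms.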